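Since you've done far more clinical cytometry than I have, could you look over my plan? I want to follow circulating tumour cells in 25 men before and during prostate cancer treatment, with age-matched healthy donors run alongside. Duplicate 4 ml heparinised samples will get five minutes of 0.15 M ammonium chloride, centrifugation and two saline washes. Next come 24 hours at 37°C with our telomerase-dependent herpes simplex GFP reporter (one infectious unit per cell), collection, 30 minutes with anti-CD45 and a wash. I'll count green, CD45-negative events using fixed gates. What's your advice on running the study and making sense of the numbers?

My first thought is cell loss, since a tube may hold only a handful of tumour cells. Five minutes of ammonium chloride is mild, and if each of about five handling steps retains 90%, recovery is roughly 60% before allowing for incomplete infection. A steady loss lowers counts but preserves trends. To mimic a threefold fall, recovery would have to drop to 20% at one visit, which seems unlikely with consistent processing and collection that includes adherent cells.

I also wonder about heparin, which competes with the heparan sulphate that herpes simplex uses for attachment. However, the virus arrives after lysis and two washes. If each spin leaves roughly 2 to 5% of the liquid, soluble heparin falls by thousands of times, so I wouldn't expect meaningful inhibition.

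Then I ask how faithfully green, CD45-negative events represent tumour cells. Among roughly 25 million leukocytes, some activated lymphocytes will express telomerase, and ageing granulocytes can become autofluorescent and CD45-dim. CD45 staining should exclude most, and your healthy donors measure the remainder under the same conditions. A viability dye and an uninfected aliquot would show whether treatment changes that background. Conversely, dying or telomerase-suppressed tumour cells won't light up, which defines the population you are counting.

I'd go ahead with the plan. Establish recovery by spiking known, low numbers of prostate cancer cells into donor blood, keep the time from draw to processing and the virus lot consistent, and use beads to keep your fixed gates comparable. Set the positivity threshold from the donors and report viable, reporter-positive, CD45-negative cells per 4 ml. These counts should give a useful relative index within each man. A change from five cells to three means little, whereas a sustained fall from thirty to five supports a real decline in circulating telomerase-active cells, to be read alongside PSA and imaging.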